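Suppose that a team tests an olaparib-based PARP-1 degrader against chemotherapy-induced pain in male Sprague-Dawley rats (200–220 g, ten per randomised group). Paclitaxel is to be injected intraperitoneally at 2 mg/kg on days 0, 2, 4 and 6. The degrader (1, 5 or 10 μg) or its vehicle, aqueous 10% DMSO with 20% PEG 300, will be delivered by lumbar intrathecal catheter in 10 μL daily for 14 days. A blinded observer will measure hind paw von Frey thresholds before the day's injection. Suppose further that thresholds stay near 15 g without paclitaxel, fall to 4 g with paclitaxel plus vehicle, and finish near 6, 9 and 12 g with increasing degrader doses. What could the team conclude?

The team could conclude that the intrathecal degrader dose-dependently reduces paclitaxel-induced mechanical hypersensitivity in male rats, with the highest dose recovering about 8 of the 11 g lost, or roughly 70%.

Randomisation, blinding and a control sharing the catheter and solvent tie the graded improvement to the compound. Could the rats simply be less able to withdraw their paws? Testing comes about a day after the previous dose, when any transient sedation or motor block should have passed. Lasting weakness sufficient to triple the threshold would probably be obvious in gait and handling, and is not an expected effect of targeting PARP-1. Reduced hypersensitivity is therefore the reasonable reading.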